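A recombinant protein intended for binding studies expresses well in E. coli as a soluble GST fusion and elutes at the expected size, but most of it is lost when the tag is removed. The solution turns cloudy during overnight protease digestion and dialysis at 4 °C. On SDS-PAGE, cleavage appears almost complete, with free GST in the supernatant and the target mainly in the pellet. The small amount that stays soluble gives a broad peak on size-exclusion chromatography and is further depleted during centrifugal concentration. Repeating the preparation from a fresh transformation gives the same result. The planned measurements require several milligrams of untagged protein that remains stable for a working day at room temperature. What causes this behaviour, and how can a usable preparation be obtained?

Most likely GST is keeping an aggregation-prone or partly misfolded target in solution. The dialysis buffer may also be responsible if it is low in salt or near the target's pI.

Run the uncleaved fusion on size exclusion first, and dialyse a sample without protease. Material in the void suggests poor folding, while clouding without protease implicates the buffer. A clean fusion that precipitates only on cleavage makes buffer screening worthwhile.

- For buffer problems, cleave small samples at 0.2 to 0.5 mg/mL without dialysis. Try pH values at least one unit from the pI, 150 to 500 mM NaCl, 10 percent glycerol and 50 mM each of arginine and glutamate. Include 1 mM TCEP unless disulfides are needed, plus any known cofactor. Spin and compare supernatants by SDS-PAGE.
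- For poor folding, express at 16 to 18 °C with 0.1 mM IPTG, and revisit the construct boundaries using a predicted structure, since truncated domains often behave this way.
- If neither works, try His-SUMO, coexpression with a partner, or insect cells. A new tag alone may only postpone precipitation.

Scale up the best condition, remove GST and protease, and finish with size exclusion. Concentrate in short spins, mixing between them, and only as far as needed. Before committing the batch, confirm that an aliquot retains its peak and binding activity after eight hours at room temperature.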